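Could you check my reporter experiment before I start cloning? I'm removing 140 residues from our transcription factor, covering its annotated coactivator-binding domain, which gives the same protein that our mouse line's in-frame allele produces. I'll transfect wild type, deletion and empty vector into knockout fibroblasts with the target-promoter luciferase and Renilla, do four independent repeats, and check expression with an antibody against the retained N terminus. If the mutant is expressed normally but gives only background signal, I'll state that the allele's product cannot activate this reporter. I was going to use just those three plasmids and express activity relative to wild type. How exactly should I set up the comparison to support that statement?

The first consideration is whether the construct represents the allele. An engineered deletion can differ from what an animal actually makes, but here the protein is stated to be the same. The antibody recognises a retained region, so the deletion should not compromise detection, and knockout fibroblasts remove any endogenous protein that could supply activity or partner with the mutant.

Removing 140 residues might also disturb folding, nuclear entry or DNA binding. That would matter if the conclusion were that lost coactivator binding causes the defect. The intended statement is only that this product cannot activate this reporter, and it holds under any of those mechanisms. Additional mutants or localisation constructs are therefore unnecessary.

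What remains is how to establish background. The promoter will have some basal activity, so an inactive protein will not give zero percent of the raw wild-type signal. Empty vector supplies that baseline, while clear activation by wild type shows that the cells and reporter can respond.

The three plasmids are very likely sufficient, and cloning can go ahead. Use the same backbone and equal amounts of expression plasmid, with reporter, Renilla and total DNA held constant, and blot lysates from matched transfections. Within each repeat, average the firefly to Renilla ratios of replicate wells, then express activity as deletion minus empty vector, divided by wild type minus empty vector. Plot all three conditions and treat the four independent repeats as the sample size, reporting the mutant's mean and confidence interval. If wild type activates clearly and the normally expressed mutant lies in a narrow interval around zero, the statement is supported for this reporter in these fibroblasts.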